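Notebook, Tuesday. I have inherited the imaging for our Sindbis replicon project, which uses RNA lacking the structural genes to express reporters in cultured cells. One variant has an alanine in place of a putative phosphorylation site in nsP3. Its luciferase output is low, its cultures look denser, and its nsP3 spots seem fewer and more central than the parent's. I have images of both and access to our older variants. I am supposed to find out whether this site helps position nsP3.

I first need to know how nsP3 looks when replication is equally poor for some other reason. Moving to a plasmid is tempting, but either outcome could differ from what happens during replication. I will stay with the replicon.

The crucial choice is two older variants with comparable defects in a functionally separate region. Neighboring substitutions might share my variant's mechanism.

I must verify the match when I fix the cells. Replication is (late luciferase / early luciferase) divided by the parent's ratio. Hepatitis C work uses a four-hour baseline and imaging at 72 to 96 hours, but Sindbis is faster, so I need my own time course. If our reporter cannot be translated from input RNA, I will measure RNA directly. Blots should show similarly reduced nsP3.

Each session will include the parent, my variant, both matched controls, a phosphomimetic and a polymerase-dead sample for background. Co-staining double-stranded RNA will show whether it moves too.

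I will pick positive cells at random, measure every spot's shortest distance to the nuclear outline and count spots separately. Then I will summarize per cell and compare independent electroporations.

If the controls look parental and my variant differs, reduced replication is not the whole explanation. Any feature they share remains unproven as specific. I will trust redistribution more than a fall in counts.

The denser cultures also need attention. I will electroporate SNAP-tagged parent and CLIP-tagged variant separately and seed them on one coverslip, after confirming that the tags leave replication unchanged.

Plasmids can follow. Persistent clustering would mean that it does not require replication, while a normal pattern would apply only to that expression system. Conflicting systems would need testing side by side, each with its parent.

None of this proves that misplacement causes the low output. Results from other groups are mixed and concern another virus, so I will check in a pilot that my two controls agree.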